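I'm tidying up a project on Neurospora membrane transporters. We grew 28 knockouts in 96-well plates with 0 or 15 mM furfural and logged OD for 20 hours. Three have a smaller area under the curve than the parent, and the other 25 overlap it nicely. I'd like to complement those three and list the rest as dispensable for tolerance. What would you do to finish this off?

Your 25 negatives have only been seen as young submerged cultures at a mild dose. A knockout can match its parent there and still spread poorly across furfural agar, possibly because early OD mostly reflects germination and initial biomass. The evidence covers very few genes, so check yours directly before calling them dispensable.

1. Titrate the parent up to 60 mM in wells and on agar, choosing one intermediate and one harsh concentration for each.
2. Retest all 28 both ways, with matched inocula, furfural-free controls, the parent and three independent preparations.
3. Track colony radius over several days, waiting out the initial stall. Record that pause, and use the later slopes to calculate S = (knockout treated/untreated) / (parent treated/untreated). Sensitive strains fall below one.
4. Replace curve area with two scores, extra lag and fractional loss of final OD, because area mixes them.
5. Score germination microscopically at four and six hours.

Any repeatable defect beyond the parent's variation earns complementation, tested in whichever assay exposed it. Report no detectable sensitivity only for strains that pass both.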